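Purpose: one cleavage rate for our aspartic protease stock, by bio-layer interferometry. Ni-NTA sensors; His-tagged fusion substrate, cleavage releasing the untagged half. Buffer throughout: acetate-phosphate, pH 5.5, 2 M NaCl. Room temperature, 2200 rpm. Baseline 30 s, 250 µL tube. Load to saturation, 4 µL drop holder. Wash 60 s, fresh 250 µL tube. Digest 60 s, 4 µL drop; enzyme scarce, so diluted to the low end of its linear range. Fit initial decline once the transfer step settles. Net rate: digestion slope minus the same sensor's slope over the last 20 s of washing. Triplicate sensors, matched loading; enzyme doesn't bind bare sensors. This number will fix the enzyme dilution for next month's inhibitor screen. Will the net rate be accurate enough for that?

I need the subtracted slope to represent what the sensor would have done during digestion without enzyme. Using the same sensor removes loading differences, and constant buffer avoids a deliberate refractive index change. Enzyme doesn't bind bare sensors, and at this dilution I expect little added mass from binding to substrate.

The background could be substantial, though. At pH 5.5, histidines are partly protonated, so a saturated Ni-NTA surface is likely to shed intact substrate. That looks just like cleavage. The wash slope would correct for it if the loss continued unchanged, but weakly held material leaves first, so the earlier slope may overstate the later loss.

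I am also measuring that background in 250 µL and applying it to 4 µL. The shaking speed is the same, but the geometry and mixing are not. Released substrate is diluted about sixty times less in the drop, which could favour rebinding. The exposed drop is also more vulnerable to evaporation and cooling, and with 2 M NaCl, concentrating it by just 1% adds 20 mM salt. That could produce continuing optical drift. Waiting for the transfer to settle removes the initial jump, but leaves any sustained change in slope.

Could these effects be too small to matter? With rapid cleavage, perhaps, but I am at the low end of the linear range, where a small background mismatch could be a large fraction of the signal. I can't bound its size or even its sign. Triplicates would share the bias, and it would carry into next month's dilution.

I won't rely on the net rate as defined. I'll run matched, loaded sensors through the identical sequence into a 4 µL enzyme-free drop, then subtract their slope over the same fitting window. That costs no enzyme, and the corrected rate will set the dilution.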